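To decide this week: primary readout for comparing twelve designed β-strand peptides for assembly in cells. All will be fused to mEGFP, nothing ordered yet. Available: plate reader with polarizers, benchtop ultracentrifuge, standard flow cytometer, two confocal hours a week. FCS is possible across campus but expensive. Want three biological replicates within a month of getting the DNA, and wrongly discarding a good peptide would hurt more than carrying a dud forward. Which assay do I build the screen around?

Build it around homo-FRET anisotropy on the plate reader. Packing mEGFPs together lowers anisotropy even in oligomers too small to see, and three replicates fit easily into a month. Counting puncta could discard good peptides, because visible spots may need cross-linking by the cargo, which monomeric mEGFP won't supply.

- Put the peptides at the N-terminus, since a short β-sheet tag can assemble poorly at the extreme C-terminus. If they must follow mEGFP, add an HA epitope after them.
- Include mEGFP alone, a tandem mEGFP dimer, a known assembler and untransfected cells. Order the controls with the library, keeping the linker short and identical throughout.
- Run triplicate wells in black 96-well plates on three separate days, reading at 24 and 48 hours in clear imaging buffer.
- Subtract cell background from each polarization channel, and use two or three DNA doses to compare peptides at similar expression.

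First confirm that the reader clearly separates monomer from dimer. If signal is weak, read concentrated cell suspensions. If that fails, use flow pulse-shape analysis, accepting that it mainly detects large inclusions.

Spend your confocal hours on the apparent negatives, because assemblies with widely spaced fluorophores, or in only a few cells, can barely shift the well average. Advance anything positive by either method, and retest poor expressers before dropping them. The best position may vary by peptide, so try negatives in the other layout too.

Keep ultracentrifugation for confirming hits, since lysis can dissolve reversible assemblies. FCS is only worth paying for if you need size estimates for the finalists.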